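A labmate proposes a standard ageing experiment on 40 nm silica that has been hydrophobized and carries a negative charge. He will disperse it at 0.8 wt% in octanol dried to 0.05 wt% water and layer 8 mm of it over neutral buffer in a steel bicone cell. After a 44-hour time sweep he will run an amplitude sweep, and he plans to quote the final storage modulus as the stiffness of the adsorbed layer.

He should determine when the silica starts to deposit and finish both sweeps before then. Even from octanol this dry, these particles settle once the oil is over buffer. By 44 hours the interface will have been cloudy for most of a day and the modulus will still be growing, most likely because the bicone senses accumulated sediment. His final value cannot be quoted as the stiffness of an adsorbed layer.

The preliminary test needs steel cups with 8 mm of oil, as plastic tubes could give false reassurance. He should hold the dispersion for 44 hours in dried octanol alone, in saturated octanol and in dried octanol on buffer, periodically checking for haze and deposit and measuring the silica left in suspension. The most stable condition is the one to try first, and its earliest sign of settling fixes the run length.

He also needs pendant drop measurements against a particle-free blank, with positive silica at neutral pH to show that adsorption is detectable. If his particles lower the tension, he can quote the early modulus as film stiffness. If they do not, he should list it simply as an apparent modulus before deposition.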